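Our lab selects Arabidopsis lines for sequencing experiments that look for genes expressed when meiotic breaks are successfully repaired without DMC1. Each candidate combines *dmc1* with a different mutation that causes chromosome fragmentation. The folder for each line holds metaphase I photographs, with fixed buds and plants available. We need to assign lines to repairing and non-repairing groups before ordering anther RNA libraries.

The natural first move is to group lines by how whole their univalents look. Damage can stay hidden while sisters are joined, so this risks mixing defective lines into the repairing group.

1. Score about 50 anaphase II to early telophase II cells per line, because sister separation exposes fragments.
2. Compare each plant's fragmented fraction with *dmc1* controls, which define successful repair here.
3. Check that seeds per silique approach *dmc1* levels, since random segregation limits even full rescue.
4. Label lines as repairing only if both comparisons agree and breaks form, because uncut chromosomes also stay intact.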